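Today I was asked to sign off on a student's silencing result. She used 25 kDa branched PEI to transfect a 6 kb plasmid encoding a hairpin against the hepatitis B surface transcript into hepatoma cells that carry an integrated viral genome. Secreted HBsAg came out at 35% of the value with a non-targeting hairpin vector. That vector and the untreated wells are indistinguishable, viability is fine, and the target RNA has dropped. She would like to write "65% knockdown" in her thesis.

Seeing branched PEI next to an HBsAg assay makes me check the cargo. When this polymer carries short unmodified DNA, particularly around 30 to 40 nucleotides, the complex can cut secreted antigen by about half with no targeting and no toxicity. In that case I would ask for a non-targeting oligo complex of equal length, and ideally a second carrier, before believing any percentage.

Her cargo is a 6 kb plasmid, though. The hairpin is short, but it is transcribed inside the cell and was never in the transfection mixture. PEI with plasmid DNA does not cause this suppression in cells with an integrated genome, and her control vector sitting level with untreated cells agrees with that. Adding a short oligo control would only test a material she never used.

So I will do the standard calculation against the non-targeting vector: 1 − 0.35 = 0.65. The lower transcript level supports silencing as the explanation. She can write 65%, with error bars from her independent transfections, and I am happy to sign.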